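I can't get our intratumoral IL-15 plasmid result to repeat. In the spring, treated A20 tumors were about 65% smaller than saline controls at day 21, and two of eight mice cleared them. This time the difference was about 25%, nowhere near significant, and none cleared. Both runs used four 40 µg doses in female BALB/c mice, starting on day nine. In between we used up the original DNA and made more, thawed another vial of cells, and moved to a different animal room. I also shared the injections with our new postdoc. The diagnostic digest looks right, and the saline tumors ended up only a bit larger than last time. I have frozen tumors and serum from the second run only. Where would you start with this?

I'd start with the new DNA. A digest won't reveal nicking, endotoxin or poor expression, and your similar saline tumors suggest the treatment changed more than the model. The new batch may be weaker, or endotoxin or other bacterial contaminants in the old one may have boosted the spring response, which a saline control can't reveal.

Run it uncut to check supercoiling, quantify by fluorescence, test endotoxin and sequence the whole plasmid. Then transfect 293T cells and measure IL-15 by ELISA, alongside any residue you can rinse from the spring tube. Remake it if it falls short. Your frozen tumors are worth assaying too, but a negative means little a week or more after dosing, and serum is less informative.

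Next is delivery. Split the results by injector and compare day nine volumes between runs, since leakage and larger starting tumors both blunt responses. Agree on one slow injection technique and start at a fixed size, such as 50 to 100 mm³.

Chance could also explain much of this gap, because A20 is variable, occasionally regresses unaided, and eight mice can overstate an effect. Test the cells for mycoplasma, but leave the room until last.

For the repeat, use verified endotoxin-free DNA, one blinded injector and 12 to 15 mice each for saline, empty vector and IL-15. Even kit DNA that passes the endotoxin test may carry immunostimulants that slow tumors, so give both plasmids three Triton X-114 extractions as a cheap precaution, and judge IL-15 against empty vector. If expression is good and the effect stays near 25%, spring probably overestimated what IL-15 itself does.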